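A single-molecule spectroscopist would naturally assume that flash-freezing in glycerol keeps a protein unchanged. Yet dye-labeled EF-Tu sometimes thaws with an extra population whose signal mimics the protein's compact shape. The cause is unknown, and never-frozen protein is the reference that exposes it.

I also read about digesting lactoferrin, a milk protein, to screen for antibacterial activity. Stopping the enzyme with heat can greatly weaken the digest, possibly by unfolding or clumping active fragments, whereas raising the pH avoids that loss. In each case, a temperature step too ordinary to question shapes the result.

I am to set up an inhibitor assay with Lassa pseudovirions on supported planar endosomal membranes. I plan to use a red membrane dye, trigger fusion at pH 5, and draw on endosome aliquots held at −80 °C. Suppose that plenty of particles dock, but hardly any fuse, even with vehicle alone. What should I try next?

My material would also have passed through a temperature extreme, which can spare sturdy properties and wreck delicate ones. The freezer corresponds to the flash-freeze or the heat stop, and I could wrongly blame the particles or the acid buffer, much as a screener blames the digest. Unlike the EF-Tu artifact, this one removes signal.

Freezing endosomes can produce malformed membranes with normal docking and no fusion, perhaps by disturbing how vesicles spread. I'd inspect the membrane for smoothness, then make a new isolation and store it at 4 °C rather than thaw another tube. With the same particles and buffer, fusion should return if freezing was responsible. I'd use that stock within two weeks, allow for about 25% less fusion by the end, and run a vehicle control daily.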